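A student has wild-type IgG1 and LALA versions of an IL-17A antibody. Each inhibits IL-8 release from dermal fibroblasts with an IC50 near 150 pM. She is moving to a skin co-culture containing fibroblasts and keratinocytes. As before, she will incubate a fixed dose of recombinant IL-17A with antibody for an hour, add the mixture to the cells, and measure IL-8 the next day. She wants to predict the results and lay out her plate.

**1. What would be wrong with quickly predicting 1.5 nM for LALA because this is a co-culture?**

That prediction applies a tenfold penalty whose cause is missing. The penalty is expected when cells continuously secrete the target cytokine beside the responders, probably because antibody must intercept fresh, locally concentrated molecules for hours. If those producers carry CD64, wild-type IgG1 can anchor there and stay near its soluble IC50, while LALA cannot.

Here the IL-17A comes from a tube and meets antibody before it meets cells. Neither fibroblasts nor keratinocytes are a meaningful source of it. This remains a premixed assay, so 150 pM is the sensible starting estimate for both versions.

**2. How should she run the comparison?**

She should use an ordinary neutralization protocol.

1. Titrate IL-17A alone on the co-culture to confirm that her dose gives a clear, submaximal response.
2. Prepare ten threefold dilutions of each antibody from a final concentration of 15 nM, reaching about 0.8 pM.
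3. Premix with cytokine for an hour and add to replicate wells.
4. Include untreated, cytokine-only, and isotype control wells.
5. Measure IL-8 at her usual time.
6. Fit four-parameter curves and confirm the upper and lower plateaus.
7. Repeat independently, average the log IC50s, and convert back to concentrations.

**3. How should she interpret the curves?**

She can read them directly as potency against soluble IL-17A. Overlapping curves are expected because the binding sites are identical and the Fc has no evident role. Both might shift together if adding keratinocytes changes the culture's sensitivity, which her cytokine titration would help reveal. If LALA alone looks much weaker, she should check its stock concentration, aggregation, and dilution series before proposing a biological explanation.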